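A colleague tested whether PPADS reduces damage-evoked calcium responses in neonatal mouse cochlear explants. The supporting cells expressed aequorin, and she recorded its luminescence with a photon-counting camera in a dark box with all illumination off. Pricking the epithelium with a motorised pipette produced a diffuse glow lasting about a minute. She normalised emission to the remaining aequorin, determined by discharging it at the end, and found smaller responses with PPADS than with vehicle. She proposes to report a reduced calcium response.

Her reading is sound. Diffuse, minute-long, PPADS-sensitive brightening is ambiguous under two-photon excitation, where damaged cochlear epithelium can brighten without any indicator. Such experiments need identically injured indicator-negative tissue for comparison. Here, however, nothing illuminates the sample. The photons come from aequorin's calcium-triggered reaction, so there is no laser-excited tissue signal to mistake for the reporter. She can go ahead with the usual comparison of normalised responses between PPADS and vehicle, treating animals as the replicates, and report the reduction in the calcium response with its confidence interval.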